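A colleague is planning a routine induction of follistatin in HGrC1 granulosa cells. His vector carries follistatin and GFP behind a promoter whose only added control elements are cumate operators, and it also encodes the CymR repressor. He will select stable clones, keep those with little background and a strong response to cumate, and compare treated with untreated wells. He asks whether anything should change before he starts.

The design is appropriate. HGrC1 was immortalized with Tet-Off, and Tet-On vectors can be active in it without doxycycline, likely through the resident activator tTA. With one of those vectors, he would need a pilot before committing to clones. His promoter, however, has no Tet operators, so it offers tTA nothing to bind.

His planned screen already covers the ordinary leak that any inducible vector can have. He should go ahead and use untreated wells of the clones that pass as his off controls.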